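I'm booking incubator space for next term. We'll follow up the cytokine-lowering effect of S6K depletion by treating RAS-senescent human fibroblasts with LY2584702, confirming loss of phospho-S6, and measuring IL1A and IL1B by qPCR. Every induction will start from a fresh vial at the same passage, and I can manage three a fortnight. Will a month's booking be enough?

Drift with culture age often troubles a long series, but your matched vials deal with that. The calendar depends more on an unstated assumption, that blocking a target will do as much as depleting it. Those are different perturbations, even when a marker says the block is working. And since replication grows roughly with the inverse square of the effect, a little optimism costs a lot of time.

Six inductions might reveal a halving of your transcripts, but could easily leave this drug's effect undecided.

For reasons still unknown, phospho-S6 and cytokines part company in these cells. Silencing either S6 kinase reduces cytokines with little change in phosphorylation, while the drug blocks phosphorylation and only nudges IL1A and IL1B down. Schedule around a provisional 20% fall, which is 0.32 cycles. Split each induction between drug and vehicle, and use pilot pairs to estimate s, the standard deviation of their ΔCt differences. You need about 9.5(s/0.32)² + 3 pairs for 80% power at two-sided α = 0.025 per gene. If s is 0.4, that means 18 inductions, so book twelve weeks after the pilot.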